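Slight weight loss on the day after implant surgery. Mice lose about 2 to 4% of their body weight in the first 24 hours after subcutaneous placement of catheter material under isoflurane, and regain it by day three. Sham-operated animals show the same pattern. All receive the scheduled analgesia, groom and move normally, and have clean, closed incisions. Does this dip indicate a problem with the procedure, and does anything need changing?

No, this dip doesn't indicate a problem, and nothing needs changing. A loss of 2 to 4% in the first day is normal after anaesthesia and minor surgery. It is only about 0.4 to 0.8 g in a 20 g mouse, and mostly reflects eating and drinking less for a short time. Buprenorphine, if that is your analgesic, can also reduce appetite, but that is no reason to cut it back.

The matching pattern in the shams shows that the catheter material isn't adding a noticeable burden, and recovery by day three with normal behaviour and clean wounds is what you want to see.

Carry on with the scheduled analgesia and monitoring, weighing at the same time each day because normal daily variation can be as large as this dip. Your approved protocol's limits take priority, but I would ask veterinary staff to look at a mouse if:

1. Its loss approaches 10%, continues beyond 48 hours or returns after recovery.
2. It becomes hunched, ruffled, inactive or dehydrated.
3. The incision opens, swells or discharges, or the catheter starts to push through the skin.

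Record this pattern as the expected recovery for your model. If you later add infection or drug treatment, it gives you a baseline for separating their effects from those of surgery.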